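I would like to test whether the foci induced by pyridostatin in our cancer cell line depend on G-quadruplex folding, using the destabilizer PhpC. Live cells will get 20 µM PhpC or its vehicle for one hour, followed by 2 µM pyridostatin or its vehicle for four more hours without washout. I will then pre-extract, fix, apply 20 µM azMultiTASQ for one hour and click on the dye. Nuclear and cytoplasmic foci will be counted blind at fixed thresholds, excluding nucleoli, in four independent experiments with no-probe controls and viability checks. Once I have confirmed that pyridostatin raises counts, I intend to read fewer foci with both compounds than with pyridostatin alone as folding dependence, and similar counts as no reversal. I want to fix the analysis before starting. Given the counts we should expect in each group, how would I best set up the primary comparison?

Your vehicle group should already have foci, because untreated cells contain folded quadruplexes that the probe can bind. It would be natural to expect PhpC to lower that baseline, as it can with other probes. As measured experimentally with your staining protocol, however, it can increase counts, especially in the cytoplasm, where they may rise severalfold. That is an empirical point with limited support and no established mechanism, so treat it as a possibility that your PhpC-only wells will test.

It matters because foci gained through PhpC could replace those that pyridostatin no longer induces. The combination would then resemble pyridostatin alone, and your rule would declare no reversal when suppression had occurred.

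I would compare what pyridostatin does on each background. From each experiment's mean counts, calculate combination over PhpC alone and pyridostatin over vehicle, then compare their logarithms as four pairs, keeping nuclear and cytoplasmic results apart. Merging foci could impose a false ceiling, so inspect the densest images. A larger denominator could also shrink the first ratio without any suppression, so examine the differences as well. Write into the plan that folding dependence is supported when pyridostatin produces both a smaller fold rise and fewer added foci in the presence of PhpC.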